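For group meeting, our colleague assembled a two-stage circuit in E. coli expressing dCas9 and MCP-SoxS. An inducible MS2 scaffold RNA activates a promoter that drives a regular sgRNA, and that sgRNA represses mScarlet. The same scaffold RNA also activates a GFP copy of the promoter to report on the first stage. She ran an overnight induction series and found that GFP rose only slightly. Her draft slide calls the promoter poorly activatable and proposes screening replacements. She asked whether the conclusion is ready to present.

That slide could condemn a perfectly good promoter. The circuit's first stage produces a plain sgRNA, which appears to outcompete scaffold RNA for their shared dCas9. As the sgRNA accumulates, it may shut down the very activation that GFP is meant to report. Replacement promoters would face the same obstacle.

The most useful revision is to transfer the mScarlet spacer into the activator's own scaffold, so that both guides use, say, b2 with a single 3′ MS2 hairpin. This puts them on a similar footing for dCas9. She need not fear turning mScarlet on, since a complex parked downstream of a promoter still represses with SoxS attached. The activating sites should sit around 81 bases before their transcription starts.

She should then supply sufficient MCP-SoxS for both hairpin-bearing guides, remembering that modelling predicts higher background along with higher activation. Guide levels should stay moderate and basal transcription low, as matching does not make dCas9 unlimited.

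For validation, she should temporarily place the second guide under its own inducible promoter. She can then read both colours with neither guide, the first, the second and both. This also establishes whether the new guide represses at her mScarlet position. The same four cultures should be run with a second guide that has nowhere to bind. GFP ought to be indifferent to that guide. A decline indicates remaining competition and calls for less guide, provided repression stays adequate. If activation is poor without induction of the second guide, and only when its site is present, she should look for leak.

Adding dCas9 is a weaker remedy, with only partial rescue predicted and toxicity at high levels. A spacer shortened by four bases is also an incomplete solution.

Experience differs across laboratories, and the explanation rests on a qualitative model. She should run these controls before blaming either the promoter or the sgRNA.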